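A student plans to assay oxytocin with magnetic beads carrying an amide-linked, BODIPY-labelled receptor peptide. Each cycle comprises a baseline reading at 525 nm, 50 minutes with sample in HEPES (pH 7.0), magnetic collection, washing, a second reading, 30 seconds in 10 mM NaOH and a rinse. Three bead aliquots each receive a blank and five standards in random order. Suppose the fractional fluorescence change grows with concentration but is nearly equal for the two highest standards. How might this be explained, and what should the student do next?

A response that rises and then levels off is expected when a finite number of receptor peptides become occupied. Once most sites hold oxytocin, adding more changes the fluorescence very little.

Damage during regeneration is worth considering, because strong base can degrade BODIPY and peptides. However, each aliquot spends only about three minutes in total at pH 12, and amide linkages readily survive that. Each cycle also has its own baseline, so simple loss of beads or dye largely cancels in the fractional change. Loss of binding activity would not cancel, but to mimic a plateau it would have to be substantial and fall selectively on the highest standard. Random ordering across three aliquots makes that unlikely, and would tend to turn such damage into scatter. The baselines and responses already collected can be checked against cycle number.

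The likeliest explanation is therefore saturation of the binding sites. The student should fit a saturable binding curve, add standards across the rising region and one higher standard to confirm the plateau, and set the working range below the bend. Unknowns reading near the plateau should be diluted and measured again. The half-maximal concentration should be reported as an apparent value, since washing and ligand depletion can shift it from the true dissociation constant.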